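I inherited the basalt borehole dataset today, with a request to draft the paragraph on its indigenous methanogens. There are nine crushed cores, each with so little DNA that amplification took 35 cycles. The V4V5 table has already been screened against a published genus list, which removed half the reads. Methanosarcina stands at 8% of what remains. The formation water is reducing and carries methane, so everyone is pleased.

What did that screen actually test? Those lists mostly reflect bacterial surveys, and methanogens can show up in extraction blanks. Mine would have survived whether it came from basalt or from our bench. Halving the reads also doubled its share, so I am really starting from 4%. The methane makes residence plausible, but it cannot tell me where this DNA originated.

Above all, I need controls capable of showing archaea. I'll ask for the drilling water, field blanks, extraction blanks, and no-template reactions, and have them sequenced with the same primers, bands or no bands. Failing that, leftover reagents from our lots would help a little.

Then I'll compare exact Methanosarcina variants in the raw table, looking at counts and prevalence. A few blank reads beside a rich core could be spillover, so I need the plate map too.

If variants recur in cores and stay out of the controls, I'll write "probable residents" and request fresh extractions. Comparable representation means "possible contaminants." With no controls, I'll write "origin unresolved," although they may well be real.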